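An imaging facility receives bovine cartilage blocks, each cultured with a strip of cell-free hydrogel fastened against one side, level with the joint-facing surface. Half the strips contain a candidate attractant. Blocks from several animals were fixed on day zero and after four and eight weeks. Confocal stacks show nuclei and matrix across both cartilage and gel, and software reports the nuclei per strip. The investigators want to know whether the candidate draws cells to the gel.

Each strip adjoins an articular surface that has spent weeks in culture. Such surfaces tend to delaminate, apparently liberating chondrocytes that spread onto nearby material. As rough bookkeeping, we can write:

Cells on gel ≈ cells freed × fraction reaching gel × net multiplication.

The question concerns the second term, but the software measures the product. A candidate that protects matrix shrinks the first term, so the product can fall even while attraction rises. We therefore need an indicator of release from the very same specimen, and erosion is the visible one. The procedure follows from this.

First, reslice the stacks vertically and hide their labels. Day-zero blocks establish handling damage. If the lamina splendens cannot be resolved, cut physical sections.

Second, grade the whole articular edge as smooth (0), missing its lamina splendens (1), moderately eroded (2) or completely lost (3). Judge structure, because delaminating tissue can still stain brightly.

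Third, in that same plane, classify gel coverage as no cells (0), one to four (1), five to nineteen (2) or confluent (3). Retain exact counts and record outgrowth over the cartilage. List interior nuclei separately, since narrow pores can exclude cells.

Fourth, plot one summary per block for both variables, by group and time. Comparing counts at like grades and times roughly steadies the first term, but fails if grades scarcely overlap. Show the unadjusted difference too, since treatment can change erosion.

It follows that counts rising with erosion suggest release, while both falling suggests protection with attraction unresolved. Higher counts without worse erosion implicate recruitment or multiplication.

Finally, look for delamination and emerging cells by scanning electron microscopy, and stain for collagen I to detect fibroblast-like change before speaking of repair.

The premise rests on correlations that vary among laboratories, and the matching has not been validated. Verify that erosion predicts counts across these animals.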